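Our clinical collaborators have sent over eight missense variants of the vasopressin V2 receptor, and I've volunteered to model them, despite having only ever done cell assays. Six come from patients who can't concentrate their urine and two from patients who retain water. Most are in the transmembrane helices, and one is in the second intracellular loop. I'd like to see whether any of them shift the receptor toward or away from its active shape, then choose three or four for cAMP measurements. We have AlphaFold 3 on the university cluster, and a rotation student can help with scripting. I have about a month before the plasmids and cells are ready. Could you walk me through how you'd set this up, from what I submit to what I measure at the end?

I'd use AlphaFold to locate the variants, but let the cells decide their effects, because it doesn't reliably predict conformational shifts from single substitutions.

In week one, submit wild-type human AVPR2 alone, then with vasopressin and the Gs heterotrimer. End the modeled sequence just after helix 8, around residue 345, checking that this helix still folds. Even at low confidence, the disordered tail can enter the empty G protein cavity and bias it open. This may not happen with V2, so inspect full-length wild type too. Compare against an experimental active V2 structure from GPCRdb. Next, have your student run all eight variants with the same cut, alone and in complex, with 20 seeds, templates off, and the same alignment with only the query changed.

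Measure the cytoplasmic TM3 to TM6 distance and the NPxxY tyrosine position, ignoring shifts within wild-type scatter. Include known activating variants R137C and R137L. If those look like wild type, rank by location, conservation and AlphaMissense instead.

Take both water-retention variants, which probably signal constitutively, and two diabetes insipidus variants: one buried in the helices, likely to misfold, and the loop variant if it belongs to that group, since it may disrupt Gs coupling.

In HEK293 cells, use full-length receptors to measure basal cAMP and a vasopressin curve from 1 pM to 1 µM, alongside wild type and empty vector, in three independent experiments. Titrate DNA to compare basal activity at matched expression.

Add an N-terminal HA or FLAG tag to the plasmids now for surface ELISA. Most inactivating V2 missense variants are retained inside the cell, which cAMP alone can't distinguish from failed activation.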